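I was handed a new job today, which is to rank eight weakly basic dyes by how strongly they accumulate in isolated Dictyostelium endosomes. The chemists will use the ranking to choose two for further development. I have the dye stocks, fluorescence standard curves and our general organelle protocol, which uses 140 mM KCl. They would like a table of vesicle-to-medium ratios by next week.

These dyes get trapped by protonation, so my ranking depends on the vesicles still being acidic. Otherwise I could just be ranking membrane binding. That makes the KCl a worry. Beyond about 25 mM monovalent ions, these vesicles can stick together and lose protons, probably by cation exchange, and I can't count on ATP to rescue them.

I'll therefore lyse and spin in 210 mM sucrose with 20 mM HEPES, 6 mM each of K₂SO₄ and NaCl, and 1 mM each of MgCl₂ and fresh DTT, taken to pH 7.3 with Tris. After cold filter lysis and clearing spins, I'll pellet at 20,000×g for ten minutes, resuspend with 1 mM ATP and 10 mg/ml BSA, and assay at once. My dye dilutions need the same sucrose.

Experience elsewhere is mixed, so I'll first check pH and clumping in FITC-dextran-loaded vesicles across an iso-osmotic salt series. Then I'll pilot each dye with and without 2 µM nigericin to see how much uptake depends on the gradient.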